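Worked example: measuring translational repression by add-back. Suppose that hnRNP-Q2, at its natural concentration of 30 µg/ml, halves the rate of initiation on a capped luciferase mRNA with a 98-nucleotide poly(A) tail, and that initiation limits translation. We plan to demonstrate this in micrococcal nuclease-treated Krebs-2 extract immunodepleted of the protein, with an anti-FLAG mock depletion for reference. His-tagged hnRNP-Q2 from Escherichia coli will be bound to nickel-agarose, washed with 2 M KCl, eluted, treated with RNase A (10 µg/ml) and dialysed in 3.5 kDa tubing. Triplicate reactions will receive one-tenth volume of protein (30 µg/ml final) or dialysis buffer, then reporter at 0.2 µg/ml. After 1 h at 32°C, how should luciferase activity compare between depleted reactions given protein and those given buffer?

Let's start with the arithmetic we hope applies. If initiation limits translation and we restore the protein to its natural concentration, we should get about half the luciferase of the buffer control. That requires the reporter to survive equally well in both tubes, so we need to ask what could change its lifetime.

Depletion itself might affect mRNA stability, but both arms use the same depleted extract. hnRNP-Q2 might also alter decay by binding the poly(A) tail, but it would have to change the amount of capped template considerably within an hour to rival a twofold effect. That is probably secondary.

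Now let's follow the RNase A. We add it after the nickel column, and the only later cleanup is dialysis. RNase A is about 13.7 kDa, so 3.5 kDa tubing keeps it in with our protein. A tenfold dilution then puts roughly 1 µg/ml, or 70 nM, into the reaction, against about 0.3 nM reporter. The dialysis buffer contains essentially none. EGTA stops micrococcal nuclease, but RNase A needs no metal. Could the extract's own ribonuclease inhibitor save us? It would have to neutralize almost all of that enzyme, because even ng/ml levels left free can damage mRNA, and one cut in the coding region ruins a template. We can't count on that, and tRNA and ribosomes are exposed too.

So we should expect luciferase in the protein reactions to fall far below half of the buffer value, probably to near background, through RNA degradation. To measure repression, we should treat with RNase before or during nickel binding and wash it away thoroughly, or use micrococcal nuclease followed by EGTA. We then confirm that the preparation leaves reporter RNA intact over an hour in extract. With clean, active protein, we should see the twofold reduction.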